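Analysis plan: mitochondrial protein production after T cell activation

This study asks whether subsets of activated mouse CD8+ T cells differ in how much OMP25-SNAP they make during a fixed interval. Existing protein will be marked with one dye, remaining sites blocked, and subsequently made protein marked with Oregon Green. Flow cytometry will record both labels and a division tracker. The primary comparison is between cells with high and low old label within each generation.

A comparison made after the conventional 30-minute warm washout would understate production in cells with little old label, because they lose new label fastest through autophagy. Standardized timing cannot correct unequal loss rates.

**Primary endpoint.** Cells will be acquired from ice immediately after two or three cold washes, without a warm rest. For each subset, S(t) will equal median green fluorescence minus that of time-matched tag-negative cells. Only S(0) will be used to estimate synthesis.

**Acceptance criterion.** Initial signal must clearly exceed tag-negative and freshly blocked controls. Failing runs will be repeated with more washes or less dye.

**Secondary endpoint.** Aliquots given 20 nM bafilomycin A or vehicle directly after labeling will be read after 30, 60 and 120 minutes at 37°C. Retention will be S(t)/S(0). A newly appearing dim population that bafilomycin reduces will be classified as clearance, without requiring complete rescue. Two hours with 1 µM CCCP will provide the positive control for loss.

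**Limitations.** S(0) includes prior turnover, and retention does not distinguish quenching from degradation. Cold handling and background subtraction are precautions that have not been formally optimized.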